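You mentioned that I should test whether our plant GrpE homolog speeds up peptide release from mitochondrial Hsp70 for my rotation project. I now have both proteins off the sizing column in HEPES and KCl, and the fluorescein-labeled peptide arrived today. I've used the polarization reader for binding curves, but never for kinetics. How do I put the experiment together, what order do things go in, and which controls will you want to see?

Set it up as a chase: preload Hsp70 with fluorescent peptide in ADP, then add ATP and excess unlabeled peptide, with or without GrpE, and watch polarization fall. GrpE speeds ADP release, and ATP binding then ejects the peptide, so you need conditions where ADP release is the slow step.

Use your HEPES/KCl buffer with 5 mM MgCl2 and 0.01% Tween-20 at 25 °C. First run a binding curve in ADP and pick an Hsp70 concentration giving 60 to 80% binding, probably a few micromolar. Incubate that with 25 nM labeled peptide and 100 µM ADP in the dark until the signal plateaus, typically 30 to 60 minutes or longer.

Read a baseline on 45 µL in a black half-area plate, then mix in 5 µL of a 10x start solution giving final concentrations of 1 mM ATP, 100 µM unlabeled peptide and 0, 0.03, 0.1, 0.3, 1 or 3 µM GrpE. The unlabeled peptide prevents rebinding, so order some if you have none. Fix the gain and read every 2 to 5 seconds until the curve flattens. Run only a few wells at once, use the injector if available, and record the delay before the first read.

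The key comparison is ATP plus chase with GrpE versus the same volume of its sizing buffer. I'd also want free labeled peptide for the floor, complex given only buffer for drift, chase without ATP both with and without GrpE, and GrpE plus labeled peptide to exclude direct binding. Yeast Mge1 makes a useful positive control if we can get some.

Convert to anisotropy, fit single exponentials to triplicates, and plot rate against GrpE concentration. Pilot the well without GrpE first. If release finishes before you can read it, cool the reaction, raise ADP or add 5 to 10 mM phosphate to slow exchange. If it's still too fast, we'll need a stopped-flow.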